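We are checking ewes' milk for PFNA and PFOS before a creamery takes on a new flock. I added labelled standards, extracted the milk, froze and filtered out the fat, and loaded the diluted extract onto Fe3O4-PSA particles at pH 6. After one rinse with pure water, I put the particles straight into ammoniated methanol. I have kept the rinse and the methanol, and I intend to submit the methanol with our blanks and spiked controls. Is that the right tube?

Yes, submit the ammoniated methanol. The trouble with these particles arises when an organic wash, such as acetone, comes before the intended elution. Solvent alone can carry off long-chain PFAS, leaving little for the basic step. Your only rinse was water, and you removed the fat before loading, so there is no earlier solvent fraction to chase. The methanol is the first organic liquid used to release them and is where they should be. Pack it in polypropylene without fluoropolymer liners, and judge recovery from your spiked controls as you normally would.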